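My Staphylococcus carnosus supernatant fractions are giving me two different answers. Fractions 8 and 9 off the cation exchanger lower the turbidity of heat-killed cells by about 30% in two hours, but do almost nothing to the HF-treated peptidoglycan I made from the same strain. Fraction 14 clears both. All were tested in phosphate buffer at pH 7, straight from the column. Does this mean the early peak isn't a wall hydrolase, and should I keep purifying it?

No, it could still be a wall hydrolase, and I'd keep purifying it while you run one comparison. These are the explanations I'd consider, likeliest first.

- The enzyme needs something HF removes, most obviously wall teichoic acid, for binding or activity. If so, follow the purification using walls that haven't seen HF.
- The assay conditions disfavour it on stripped peptidoglycan. Your fractions carry different amounts of salt, and removing teichoic acid changes the wall's charge. Desalt them into one buffer, then try 0, 50 and 150 mM NaCl. Use MES or HEPES if you test calcium or zinc, which precipitate with phosphate.
- The peak contains a protease that lowers turbidity by digesting cell contents or activating surviving autolysins. In that case, it should fail on clean walls.

Prepare SDS-boiled, trypsin-treated walls, wash them thoroughly, and treat half with HF. Test both halves at matched turbidity with desalted fractions 8 and 9, using fraction 14, boiled fractions and buffer as controls. Read at two hours and overnight.

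Clearing of only the untreated walls supports a hydrolase that needs an HF-sensitive component, while clearing of both points to your original conditions. If neither clears, check for released reducing sugars and amino groups, since cutting needn't cause lysis. If those are negative too, prioritise fraction 14 and freeze the early peak for mass spectrometry.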